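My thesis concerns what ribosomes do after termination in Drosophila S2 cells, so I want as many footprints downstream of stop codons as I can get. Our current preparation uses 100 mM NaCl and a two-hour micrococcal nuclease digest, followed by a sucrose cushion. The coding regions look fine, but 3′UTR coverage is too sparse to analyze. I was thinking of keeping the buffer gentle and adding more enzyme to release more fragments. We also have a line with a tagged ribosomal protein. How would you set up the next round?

I would move both settings the other way, toward more salt and less digestion. A low-salt buffer sounds protective, but the footprints you want withstand salt well. Their weakness is the nuclease, which removes them faster than it removes coding footprints. High salt may spare them by slowing the enzyme, though this has not been established.

First, prepare a buffer with 350 mM KCl, 5 mM magnesium and 5 mM calcium. Start with about 100 units of micrococcal nuclease for 40–60 minutes at room temperature, and keep your cushion. As much as a fifth to a quarter of mRNA footprints may then lie in 3′UTRs. You will give up good reading-frame information, and you should not assume that still higher salt will help.

Second, check that this works in your hands, because support rests largely on one laboratory and other groups have had mixed results. Divide one lysate between 100 and 350 mM KCl and try several enzyme doses in each. Score each library as 3′UTR reads over total mRNA reads.

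Third, assess how far each digest actually went, using gradient profiles, fragment sizes and the 18S rRNA read fraction. Take the mildest condition that gives usable footprints.

Fourth, inspect what you recovered. Expect fragments shorter than coding footprints, so cut a generous gel slice. Density that fades gradually and continues past downstream stops argues against readthrough.

Fifth, among genes with at least 100 reads, plot the 3′UTR read share against 3′UTR length divided by transcript length. Length alone can account for much of the variation between genes.

Finally, affinity-purify your tagged ribosomes, search peaks for binding-protein motifs, and add foreign RNA before digestion to detect binding after lysis. Even a ribosome-associated signal could be RNA stuck to the ribosome surface, so it does not by itself demonstrate post-termination ribosomes or translation.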